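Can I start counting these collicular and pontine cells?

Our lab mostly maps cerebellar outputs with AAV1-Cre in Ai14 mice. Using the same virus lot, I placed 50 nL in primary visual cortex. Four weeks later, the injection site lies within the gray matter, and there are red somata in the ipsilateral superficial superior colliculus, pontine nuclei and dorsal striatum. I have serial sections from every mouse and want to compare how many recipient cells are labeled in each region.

Yes, you can count them in the usual way.

The time to distrust a neat injection is when your colleagues put this virus into the cerebellar nuclei. From there it can reach parabrachial neurons, probably along the superior cerebellar peduncle, and infect them directly. Their targets, including reuniens and the amygdala, then pass for cerebellar targets. Your injection is in visual cortex, far from that tract, so this route is absent and you need no parabrachial screen. Your three regions are also established visual cortical targets.

1. Confirm each injection's position against an atlas. As with any cortical injection, look at the neighboring areas and underlying white matter, and apply your normal placement criteria.
2. Outline the colliculus, pontine nuclei and striatum using anatomical landmarks or a counterstain, so that the red signal does not determine the borders.
3. Sample sections at a regular interval through each structure, starting at a random section. Keep the imaging settings consistent across mice.
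4. Count red cell bodies that contain a counterstained nucleus. Use confocal stacks where bright cortical axons make somata hard to distinguish, and follow one counting rule throughout.
5. Correct for the fraction of tissue sampled. Report each region's total and its share of the cells across the three regions, treating the mouse as the unit of analysis.
6. Describe the cells as anterogradely labeled recipients of visual cortical input. AAV1 can also travel retrogradely, but these three structures do not project directly back to visual cortex. You would need to reconsider that point if you added a reciprocally connected region such as the dorsal lateral geniculate nucleus.

Transfer across synapses is incomplete, so your numbers measure labeled recipients and will underestimate all the neurons receiving input. With that ordinary qualification, go ahead with the comparison.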